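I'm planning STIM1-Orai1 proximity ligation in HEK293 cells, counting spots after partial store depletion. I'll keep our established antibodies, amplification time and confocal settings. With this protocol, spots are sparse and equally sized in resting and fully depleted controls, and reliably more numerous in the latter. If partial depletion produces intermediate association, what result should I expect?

Best answer: You are tallying objects under a stimulus that herds molecules together. That can hide a response, because several units within one unresolved patch score as one. It may be why STIM1-Orai1 spots sometimes enlarge with no gain in number, although the explanation is untested. Results vary among labs, so each has to check its readout against its own controls.

For crowding to hide your response, though, added signal would have to pile into existing spots. Yours stay well separated and the same size even at full depletion, while their number climbs. Your controls already supply the check, and they bracket the condition you want to test.

Expect a count between the resting and fully depleted values, and use spots per cell as planned.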